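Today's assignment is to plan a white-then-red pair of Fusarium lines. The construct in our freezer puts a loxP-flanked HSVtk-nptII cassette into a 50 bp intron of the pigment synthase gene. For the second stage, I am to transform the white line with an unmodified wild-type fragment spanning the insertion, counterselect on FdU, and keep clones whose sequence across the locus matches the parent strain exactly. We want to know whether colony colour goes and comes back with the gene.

A short intron and loxP sites make me think about scars. When Cre removes a cassette, it leaves 34 bp behind, and in a short Fusarium intron that remnant can substantially impair the gene even with its splice signals preserved. Results differ between labs, which is why people using Cre should default to a site just upstream of the start codon and check recovery beside the wild type.

Does anything remain in my final line, though? My second stage is homologous replacement with wild-type DNA. The cassette and both loxP sites leave together, and the clones I keep have the original sequence. The intron will be its native 50 bp. There will be no inverted repeats to fold and no extra length, so neither proposed cause of poor recovery can operate.

While the cassette is in place, I want the gene off, and it does that from an intron. I will use the freezer construct as it is, carry out the replacement, and score colony colour in the usual way.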